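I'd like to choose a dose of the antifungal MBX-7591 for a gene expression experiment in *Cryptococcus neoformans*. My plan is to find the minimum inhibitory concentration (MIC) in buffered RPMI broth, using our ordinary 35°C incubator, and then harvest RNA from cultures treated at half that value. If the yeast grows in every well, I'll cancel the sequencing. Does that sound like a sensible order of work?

Don't cancel on that plate alone. In broth, MBX-7591 barely affects *C. neoformans* in air but inhibits it in 5% CO2, with an MIC around 2 µg/mL. Inoculate two identical dilution plates from one suspension, and incubate one in each atmosphere at 35°C for 72 hours. Read each against its own healthy drug-free controls and report both MICs, since it is unsettled which better predicts treatment success. If CO2 reproducibly lowers your MIC at least fourfold, base the dose on that value and grow the RNA cultures in CO2 too.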